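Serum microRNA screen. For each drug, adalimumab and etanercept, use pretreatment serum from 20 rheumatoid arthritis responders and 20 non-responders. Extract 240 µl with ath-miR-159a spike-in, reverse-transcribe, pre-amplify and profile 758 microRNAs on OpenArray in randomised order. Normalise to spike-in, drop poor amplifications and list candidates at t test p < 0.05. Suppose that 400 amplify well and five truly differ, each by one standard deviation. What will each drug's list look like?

A t test at p < 0.05 passes about one in twenty microRNAs that have no real difference. Randomised order and spike-in normalisation reduce technical bias but leave that rate unchanged. With 395 unchanged microRNAs, expect about 20 false positives per drug, although correlation among microRNAs could move the actual count well above or below that.

For a true difference of one standard deviation with 20 patients per group, the expected t statistic is about 3.2, giving roughly 87% power. Four of the five real differences, and often all five, will therefore pass.

Each drug's list will contain roughly 24 candidates, of which about 20, or four fifths, are false. The real ones will tend to rank near the top, but the best chance results will be mixed among them. The two lists will also look largely different even if the same five microRNAs matter for both drugs, since only about one false candidate should be shared by chance. Poor overlap would therefore not demonstrate drug-specific biology.

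Bonferroni correction would remove nearly all the false candidates but retain only about one real one. Report false discovery rates, treat each list as a shortlist, and test the leading candidates in independent patients before calling any of them a predictor.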